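Imaging fixed cells is supposed to reveal how much of a receptor reaches a given compartment. But the immune receptor IL-10RB barely appears in autophagy compartments until a drug slows trafficking and breakdown, probably because it normally passes through quickly. Any head count reflects departures as well as arrivals.

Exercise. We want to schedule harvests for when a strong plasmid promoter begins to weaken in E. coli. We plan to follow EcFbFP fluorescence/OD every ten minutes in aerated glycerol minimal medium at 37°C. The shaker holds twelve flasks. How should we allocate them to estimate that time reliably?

Solution. The schedule rests on counting molecules present, and removal lowers that count even when supply continues. Reporter synthesis matches receptor delivery, and degradation matches onward passage. Strongly expressed EcFbFP, like PpFbFP, can fade in this medium with no promoter change, partly through degradation and perhaps through shortage of its flavin cofactor. Twelve replicates could give a precise but premature harvest time.

Instead of trapping the protein, replace it with iLOV, a steadier flavin reporter. One sensible allocation is four iLOV flasks, four with YFP or GFP in the same promoter, vector and host combination, and four nonexpressing cultures for background subtraction. Grow them together, compare exponential-phase profiles, and schedule around a decline only if the benchmark confirms it.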